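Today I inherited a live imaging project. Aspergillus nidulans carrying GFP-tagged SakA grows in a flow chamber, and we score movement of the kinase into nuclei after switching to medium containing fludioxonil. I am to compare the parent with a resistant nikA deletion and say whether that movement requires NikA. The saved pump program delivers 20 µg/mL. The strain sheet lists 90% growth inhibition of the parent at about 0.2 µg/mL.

The pump delivers a hundred times the growth-inhibitory concentration. At such an excess, fludioxonil may partly bypass NikA, so bright nuclei in the mutant could make an important sensor look unnecessary. I will run both strains in separate chambers with vehicle, 0.2, 2 and 20 µg/mL, scoring each against its own baseline. My verdict will come from the lowest doses that clearly move SakA in the parent, and I will report where it holds. I cannot borrow a bypass threshold from flask cultures, because age, medium and timing all differ here.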